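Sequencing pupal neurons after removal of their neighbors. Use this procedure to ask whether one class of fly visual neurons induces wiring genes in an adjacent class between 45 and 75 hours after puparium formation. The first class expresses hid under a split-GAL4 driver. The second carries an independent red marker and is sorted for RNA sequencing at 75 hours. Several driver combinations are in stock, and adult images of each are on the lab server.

The usual approach is to pick a driver that starts shortly before the period of interest and gives clean ablation in adults. However, adults have had extra days to finish killing and clearing cells. Around half the membrane signal can remain two days after onset, so you could sequence neurons that never lost contact with their neighbors.

1. Shortlist drivers by onset. Removal can take days, so compare several and include one active by 9 hours after puparium formation, 36 hours ahead of the window.

2. Schedule any heat shock used to spare single cells between their emergence and driver activation, so that the killing cassette recombines before Hid is made. An earlier driver may give fewer isolated survivors.

3. Run an imaging pilot before sorting. Express membrane GFP alongside hid, and fix brains with and without hid at 45, 60 and 75 hours and as adults. The membrane label reveals material that could still provide contact cues.

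4. Counterstain the neuropil and measure a fixed region and depth. Each brain gives R = mean GFP / mean counterstain, and each age gives loss = 1 − mean R(ablated) / mean R(control). Match the controls by age, because adult controls would mix ablation with normal changes in expression.

5. Rank the drivers by loss from 45 to 75 hours, where equally good adult ablators can differ widely. Take the best one that preserves neuropil layers and input targeting, since disrupted tissue could itself alter transcription.

6. Sequence samples from a later driver too. Larger expression changes with earlier removal suggest masking by lingering neighbors. An unchanged gene supports independence only over the period when those neighbors were mostly absent.

The expected lag is based on sparse data from one cell type, so trust your pilot over it. Drivers may also differ in strength, and distinguishing surviving cells from debris requires soma counts or caspase staining.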